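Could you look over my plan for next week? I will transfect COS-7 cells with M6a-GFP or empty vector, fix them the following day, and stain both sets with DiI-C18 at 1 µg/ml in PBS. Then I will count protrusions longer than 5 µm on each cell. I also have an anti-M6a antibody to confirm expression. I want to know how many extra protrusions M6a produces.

Count from GFP, because DiI labels M6a tubules only partly in fixed cells and could shrink the very increase you want to measure. Replace empty vector with a GFP-tagged membrane protein that induces no tubules, matching expression and surface delivery. If you need a common stain, switch to red tags and NBD-C6-sphingomyelin, which reaches tips better. Add your antibody only after fixing.

Fixation can itself shorten or remove protrusions, so first image GFP in 5–10 cells per group, live and then fixed. If counts or lengths drop beyond tracing error and normal movement in either group, count both live. Otherwise, use your fixed coverslips.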